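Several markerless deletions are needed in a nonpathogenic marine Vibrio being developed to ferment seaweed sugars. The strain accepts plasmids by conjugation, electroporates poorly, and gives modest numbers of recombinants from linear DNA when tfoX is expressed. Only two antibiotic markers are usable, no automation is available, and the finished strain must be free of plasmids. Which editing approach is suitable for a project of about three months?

Use two-step allelic exchange with a conjugative suicide plasmid. It exploits your reliable delivery route, reuses one marker and leaves no plasmid behind. Allow about two weeks per deletion, making four to six sequential edits realistic.

1. Build all constructs at the outset, joining 0.8 to 1 kb flanks around each in-frame deletion in an R6K vector carrying oriT and sacB.
2. Mate overnight at about 30 °C from a pir-positive, diaminopimelate-requiring E. coli donor, then select integrants without diaminopimelate.
3. Grow two integrants without antibiotic and counterselect on 10 to 15% sucrose at 22 to 25 °C.
4. Screen 16 to 24 antibiotic-sensitive colonies by PCR from outside the flanks, since some will revert to wild type. Freeze each confirmed intermediate.
5. Sequence the final genome and check fermentation performance.

Test counterselection with your first integrant, because salt can weaken sacB killing. Use the lowest salinity the strain tolerates, or switch to an arabinose-inducible ccdB vector such as pSW7848.

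For more than about six deletions, consider multiplex natural cotransformation (MuGENT), pairing a selected fragment with unmarked deletion fragments carrying 3 kb arms. It can be faster, but modest competence may mean heavy manual screening, and both the final marker and tfoX plasmid need removing. If you pilot it, compare tfoX alone with a tfoX-qstR operon. Several DNA uptake genes also need QstR, so supplying it can greatly improve a weak transformer, though not every strain responds. I'd switch only if the better plasmid gave unselected edits in roughly 10% of colonies or more.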